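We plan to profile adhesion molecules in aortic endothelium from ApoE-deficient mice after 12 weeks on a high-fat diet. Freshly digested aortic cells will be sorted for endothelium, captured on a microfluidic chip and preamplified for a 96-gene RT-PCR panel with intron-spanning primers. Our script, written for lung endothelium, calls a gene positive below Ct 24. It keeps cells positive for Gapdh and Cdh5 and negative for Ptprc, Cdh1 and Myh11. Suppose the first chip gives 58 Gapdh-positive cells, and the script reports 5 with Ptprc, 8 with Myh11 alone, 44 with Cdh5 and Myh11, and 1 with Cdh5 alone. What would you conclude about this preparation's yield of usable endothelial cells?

Read literally, the script leaves one usable cell out of 58, which would mean a failed preparation. Yet 45 cells carry Cdh5 without Ptprc, and 44 of them are lost to a single marker. If discarding them were a mistake, the likeliest cause would be that Myh11 detection means something different in aorta than in lung.

Lung endothelium is largely capillary, with little smooth muscle nearby. Aortic endothelium sits on a thick muscular wall, and digestion can release abundant Myh11 RNA and cell fragments that travel with sorted cells. After preamplification, a few transcripts could cross Ct 24. Low-level expression in the endothelial cells themselves would trip the same rule. Either way, a yes-or-no call would confuse a trace with a smooth muscle identity, and that seems very plausible here.

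Could these be true doublets? Some may be, but 44 out of 45 after sorting would require almost every endothelial cell to bring a partner. Genomic DNA is a poor explanation with intron-spanning primers. Atherosclerosis can push endothelium towards a mesenchymal state, but I would expect that in a subset, and Myh11 marks mature smooth muscle, so nearly universal conversion is hard to believe. The eight cells with Myh11 alone probably are contaminating muscle cells, which gives me a useful internal reference.

My reading is that the preparation probably yielded about 45 endothelial candidates, roughly three quarters of the captured cells, and that the inherited filter is rejecting most of them wrongly. I would compare Myh11 Ct values in the 44 with those in the eight, expecting them to come up several cycles later, and reset the exclusion to remove only cells with muscle-like levels. I would also inspect any capture-site images to exclude doublets. I am quite confident that one is a serious underestimate, though the exact usable number, and the source of the Myh11, cannot be settled from these counts.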